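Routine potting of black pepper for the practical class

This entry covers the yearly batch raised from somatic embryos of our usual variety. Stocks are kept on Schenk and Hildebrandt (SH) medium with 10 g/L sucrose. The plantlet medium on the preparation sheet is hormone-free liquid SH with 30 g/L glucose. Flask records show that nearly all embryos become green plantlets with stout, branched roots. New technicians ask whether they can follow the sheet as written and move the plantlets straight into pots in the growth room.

Yes, they can. High plantlet counts mislead when sucrose is carried over from multiplication into conversion, because the resulting taproots are weak and about half the plants may die during hardening. Our sheet already specifies glucose as the only conversion sugar, so that cause is absent. Follow the usual routine.

1. Multiply the embryos in the dark on hormone-free SH with 10 g/L sucrose. Keep the two media separate, because 3% glucose suppresses multiplication.
2. Make full-strength, hormone-free liquid SH with 30 g/L glucose, which supports strong taproots. Set the pH to 5.8 and sterilise at 121°C for 15 minutes.
3. Add about 50 mg of torpedo to cotyledonary embryos to 50 mL of medium in each 250 mL flask. Embryos at these stages are ready to convert.
4. Shake at about 25°C with 16 hours of light daily, so that the cultures stay aerated and turn green.
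5. Change the medium on day 15 to replenish sugar and nutrients.
6. Around day 30, pot green plantlets with thick taproots into equal parts sand and potting soil. They need no separate rooting passage.
7. Transfer any poorly rooted stragglers to solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal, which gives them further time to root.
8. Keep the pots under moistened clear bags for 15 days to limit water loss. Hold the room at about 25°C and 70% humidity, with 16-hour days.
9. Record the fractions converted and surviving, and multiply them. Divide next year's plant requirement by this yield to find how many embryos to start.

Expect few losses in the growth room. The supporting evidence covers little beyond closely related varieties under controlled conditions, so harden a small batch first if the class ever moves to a greenhouse.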